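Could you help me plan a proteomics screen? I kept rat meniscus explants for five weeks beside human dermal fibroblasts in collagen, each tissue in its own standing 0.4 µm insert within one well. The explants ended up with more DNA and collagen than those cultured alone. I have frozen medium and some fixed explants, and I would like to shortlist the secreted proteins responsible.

Fibroblasts can reach a neighboring 0.4 µm insert within about three weeks and coat its contents with cells and matrix. Your gains could therefore be human material. Evidence is thin and labs' results are mixed, so check your explants before screening.

Stain sections, including their surfaces, for a human-specific nuclear antigen, using source gel and unexposed meniscus as positive and negative controls. Reanalyze without any positive wells, and screen once filtered conditioned medium reproduces the gain. Until separation is verified, report that contact was not excluded.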